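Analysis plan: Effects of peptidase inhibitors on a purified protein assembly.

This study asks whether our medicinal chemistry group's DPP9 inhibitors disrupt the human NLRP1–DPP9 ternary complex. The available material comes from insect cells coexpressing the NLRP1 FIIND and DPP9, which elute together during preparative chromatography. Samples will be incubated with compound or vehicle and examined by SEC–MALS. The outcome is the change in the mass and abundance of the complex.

The default would be to accept coeluting material as the baseline. However, autocleaved FIIND retains its UPA, leaving only a weak binary complex that dissociates during measurement. Even vehicle samples would read as DPP9 dimer (190–200 kDa).

We will therefore additionally coexpress SUMO–UPA, fused directly at residue 1213, to provide free UPA. Compound testing will begin only once vehicle injections at 0.5–1 mg/ml show a separately fitted leading peak near 250–265 kDa. Because laboratories' findings disagree, we will first verify that omitting SUMO–UPA removes this peak.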